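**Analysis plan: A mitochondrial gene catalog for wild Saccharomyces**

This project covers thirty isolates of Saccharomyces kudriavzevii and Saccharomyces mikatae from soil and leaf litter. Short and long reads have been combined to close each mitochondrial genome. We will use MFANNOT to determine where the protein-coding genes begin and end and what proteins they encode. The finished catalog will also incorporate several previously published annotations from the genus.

**Rationale.** Gene boundaries will come from table 4, while protein sequences will come from table 3. Using table 3 throughout seems natural for Saccharomyces, but it permits MFANNOT to initiate at AUA. That codon is frequent in the AT-rich sequence ahead of genes and has not been established as a start in these mitochondria. Many proteins would gain spurious leading residues while still passing tests for completeness and internal stops.

**Coordinates.** Each genome will be processed with `-g 4`. No reading frame will be cut short by this choice, because the tables agree on termination and on tryptophan at UGA.

**Proteins.** The code for this genus is known, so it need not be inferred. A script will cut out the annotated exons, join them in coding order and translate them with table 3. These translations will replace those from MFANNOT, restoring threonine at CUN and methionine at internal AUA codons. Every exported coding feature will carry `transl_table=3`.

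**Published material.** Earlier annotations will enter the catalog only after their starts and translations have been brought to the same standard.

**Validation.** Core genes will be expected to open with AUG and to match curated homologs in length and N-terminal alignment. Any protein that begins at AUA and projects beyond the conserved methionine will be flagged for correction. We will also look for shortened genes, readthroughs and faulty intron calls, all of which need their own curation.

**Uncertainty.** The size of the start error is poorly documented, although base composition suggests several residues to a few dozen. We will measure it for our genomes by making a diagnostic table 3 run and tabulating the shift at each start. Our preference for AUG rests on the absence of demonstrated AUA initiation, so direct evidence of another start in a particular gene will take precedence.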